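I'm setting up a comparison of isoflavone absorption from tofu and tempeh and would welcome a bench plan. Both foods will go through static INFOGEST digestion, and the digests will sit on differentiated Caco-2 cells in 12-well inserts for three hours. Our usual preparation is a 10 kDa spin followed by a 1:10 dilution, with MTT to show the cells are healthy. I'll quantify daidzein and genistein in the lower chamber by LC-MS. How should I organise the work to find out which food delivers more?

The main change I'd make is to filter at 3 kDa and monitor transepithelial electrical resistance (TEER). Your usual preparation lowers Caco-2 TEER within 2–4 hours, generally while MTT still looks fine. A soy food that loosened the barrier could then appear to deliver more isoflavone. The tighter membrane protects the monolayer better, although results vary between laboratories and performance with polyphenol-rich foods isn't established, so begin with a pilot.

1. Run a water digest beside the tofu and tempeh, and treat all three alike.
2. Clarify them at 4,500 × g for 10 minutes at 4°C.
3. Spin each supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. For the pilot, put a second portion through 10 kDa.
4. Assay both isoflavones before and after filtration, since you can't assume they will be recovered.
5. Pass the filtrates through 0.22 µm and dilute 1:10 in DMEM without serum or phenol red.
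6. Dose replicate inserts, and include medium-only inserts that get the same washes. Read TEER at 0, 90 and 180 minutes, then do MTT. If the controls drop sharply, correct your handling before going further.
7. Calculate 100 × (later TEER ÷ starting TEER) ÷ (the same ratio in controls). Both time points and viability must reach 80% of control. Keep the middle reading, because a barrier can leak and then recover.

Failure of the water digest points to the digestive fluids, whereas failure of a soy digest alone points to that food. The pilot tells you whether tighter filtration helps on your cells, though it won't tell you why.

If everything passes at 10 kDa, you can keep those filters. If neither cutoff passes, dilute further and repeat. If only 3 kDa passes, use it for both foods and start the transport comparison once you know enough isoflavone is recovered.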